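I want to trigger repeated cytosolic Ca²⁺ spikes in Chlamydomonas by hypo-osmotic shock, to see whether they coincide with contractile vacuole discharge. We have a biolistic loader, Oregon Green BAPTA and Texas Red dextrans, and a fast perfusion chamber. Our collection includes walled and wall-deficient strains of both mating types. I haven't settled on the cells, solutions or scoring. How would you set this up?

Among your options is removing an apparent mechanical restraint to get a bigger response. That helps only if restraint is all the structure provides. If it also helps the cell detect the disturbance, or its loss changes the cell's physiology, the signal may vanish instead.

The wall invites exactly this mistake. It seems to have little effect on water entry, and wall-deficient strains stay quiet on hypo-osmotic shock, even though they can be the better responders to salt. The data are sparse and the mechanism unknown, but you would risk watching vacuoles empty with no spikes to compare them against.

Pick a walled wild type, rest it for two hours after loading, and select motile cells. Perfuse at 3 ml/min with 5 mM HEPES, pH 7.4, containing 1 mM KCl and about 300 µM free Ca²⁺, then change abruptly to deionized water with 50 µM CaCl₂. Merely halving the buffer won't do. Record at 3-5 frames per second and measure the cell body, as flagella spike independently. The spikes are small, so accept any green/red rise that stays more than 3% above baseline for two consecutive frames.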